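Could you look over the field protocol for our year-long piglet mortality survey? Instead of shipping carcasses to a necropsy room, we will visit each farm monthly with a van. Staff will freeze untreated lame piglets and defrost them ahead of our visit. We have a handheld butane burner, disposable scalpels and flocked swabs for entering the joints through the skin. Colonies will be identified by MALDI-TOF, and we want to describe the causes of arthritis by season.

Most people would give the skin a quick blast with the burner and cut. On thawed piglets, that often leaves bacteria alive in hair and folds, and MALDI-TOF cannot tell you where a colony originated.

Pack 70% alcohol and use it before every flaming. Ask for cold thawing, and do the joints before the body cavities. Begin with an apparently sound opposite joint as a control, followed by the two worst. Wipe away dirt, apply the alcohol, wait until dry, and stow the bottle and wipes. Flame for 2–4 seconds, enter with an unused sterile scalpel, and swab the synovium without brushing the wound edges. Dispatch in Amies medium that day, and open each joint to note lesions.

Mixed growth may drop by about half, but much will remain. Compare each organism's frequency in diseased and control joints before calling it a seasonal cause. Support for this preparation is modest and your burner may behave differently, so calculate the share of mixed cultures after each visit, by joint type and control status.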